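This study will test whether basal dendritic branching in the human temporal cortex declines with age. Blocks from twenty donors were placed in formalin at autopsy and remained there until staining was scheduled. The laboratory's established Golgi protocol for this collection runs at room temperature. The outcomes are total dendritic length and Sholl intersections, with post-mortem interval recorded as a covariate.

Golgi images arise when metal deposits fill a small share of neurons, so each tracing depends on the cell staying intact until the reagents reach it. In human brain frozen without fixation, self-digestion after thawing can spoil most stainable cells during a warm incubation. Such tissue is better impregnated in ice water for about 30 days.

Our blocks were fixed in formalin at autopsy, which has already halted that enzymatic breakdown. We will therefore use the established room-temperature protocol unchanged. Cooling has no demonstrated advantage for fixed material, and slower filling could shorten the visible dendrites that we aim to measure.

An observer blind to age will trace well-filled pyramidal neurons from the same cortical layer and section depth, omitting vessels and cells with badly truncated branches. Dendritic length and Sholl intersections will be averaged within each donor. We will regress these averages on age, adjusting for post-mortem interval, and report slopes with 95% confidence intervals. Staining quality will be assessed by the laboratory's routine criteria.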